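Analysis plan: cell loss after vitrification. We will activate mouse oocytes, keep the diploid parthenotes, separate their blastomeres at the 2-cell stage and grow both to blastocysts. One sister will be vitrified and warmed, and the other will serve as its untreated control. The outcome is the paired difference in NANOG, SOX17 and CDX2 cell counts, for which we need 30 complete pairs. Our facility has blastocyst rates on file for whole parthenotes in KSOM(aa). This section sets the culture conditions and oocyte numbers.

Oocyte numbers will be fixed only after a pilot on split parthenotes. These can largely fail in KSOM(aa) that supports both whole parthenotes and split fertilized embryos, so neither group predicts our yield. Because that evidence comes from one laboratory, we will check locally, assigning about 25 pairs each to SAGE 1-Step and a second single-step human IVF medium from shared activations. For the chosen medium, we will divide 30 by the lower confidence bound for the fraction of pairs giving two blastocysts, then allow for activation, splitting, warming and imaging losses.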